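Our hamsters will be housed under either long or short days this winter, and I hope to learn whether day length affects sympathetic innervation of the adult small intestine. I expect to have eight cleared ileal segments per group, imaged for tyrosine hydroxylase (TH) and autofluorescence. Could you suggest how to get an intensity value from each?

Inspect a 3D autofluorescence surface of every segment before measuring. Images of cleared newborn mouse ileum reveal intensely bright incoming bundles, and show that apparently whole pieces can lack outer wall and myenteric plexus. Adult hamster gut is untested, so don't assume it is intact.

Wherever submucosal plexus seems exposed, trace the muscle through orthogonal slices. A real gap will interrupt the coat, and you should exclude it. Keep wall with both plexuses complete, trim away bundles, mucosa and contents, and report TH intensity per retained volume.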